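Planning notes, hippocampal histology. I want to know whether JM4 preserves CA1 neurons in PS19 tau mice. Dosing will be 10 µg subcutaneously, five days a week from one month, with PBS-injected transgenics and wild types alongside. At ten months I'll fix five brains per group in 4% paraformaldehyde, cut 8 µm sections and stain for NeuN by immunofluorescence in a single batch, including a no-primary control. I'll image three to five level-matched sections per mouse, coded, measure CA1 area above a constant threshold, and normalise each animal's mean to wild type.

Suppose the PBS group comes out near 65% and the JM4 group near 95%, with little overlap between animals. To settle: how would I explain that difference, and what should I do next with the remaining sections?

The best explanation would be that JM4 largely preserves the CA1 neuronal layer. Next, I will stain adjacent sections for phosphorylated tau (AT8) and microglia (Iba1) to see whether protection accompanies less tau pathology, less inflammation or both.

A 30-point gap with little overlap between animals is substantial, and single-batch staining, matched levels and coded analysis make a processing artefact unlikely.

Could cell size account for it? For swelling to disguise equal loss, the surviving JM4 neurons would need roughly 45% more area each, and would have to land the total near wild type by coincidence. That is implausible. Shrinkage could contribute to the PBS deficit, but PS19 mice do lose hippocampal neurons by this age, and atrophy is part of the same degeneration. Preventing either counts as protection, so the conclusion holds, and I will report the values as NeuN-positive area.

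For the new stains, I will use the same levels and coding, then compare each animal's tau and microglial burden with its NeuN result.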